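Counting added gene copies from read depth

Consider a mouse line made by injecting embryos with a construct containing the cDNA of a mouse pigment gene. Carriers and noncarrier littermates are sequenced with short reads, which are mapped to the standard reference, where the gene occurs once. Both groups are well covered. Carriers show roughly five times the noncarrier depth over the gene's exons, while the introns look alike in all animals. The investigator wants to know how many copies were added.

The straightforward reading is correct here: the extra copies lack introns, and exon depth estimates their number.

An excess limited to exons is ambiguous when copies are of unknown origin and may be old. A complete duplicate can retain conserved exons while its introns diverge until short reads no longer align, so that it passes for an intronless copy. These mice, however, received a cDNA. It contained none of the gene's introns, so there are no divergent versions for the aligner to lose. Long reads are not needed to explain the pattern.

Proceed with the ordinary calculation. Divide each animal's exon depth by its genome-wide mean, using only exonic sequence present in the construct. Favor exon interiors, since reads crossing the cDNA's junctions may be clipped or lost. Divide the carrier value by the noncarrier value to obtain R. The two native copies set the baseline, so the number added is about 2R − 2. A normalized ratio of 5 therefore corresponds to about eight added copies per diploid genome.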